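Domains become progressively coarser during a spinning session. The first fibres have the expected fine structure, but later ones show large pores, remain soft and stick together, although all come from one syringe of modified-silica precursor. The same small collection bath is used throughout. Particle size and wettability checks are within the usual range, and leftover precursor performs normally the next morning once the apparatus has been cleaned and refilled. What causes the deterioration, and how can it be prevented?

The most likely cause is solvent accumulating in the small collection bath. Each fibre releases solvent into it, weakening the gradient that drives extraction. Later fibres therefore separate more slowly and coarsen before the particles jam, while retained solvent leaves them soft and sticky. Normal performance after cleaning and refilling fits this well.

To confirm it, replace only the bath when the fibres deteriorate, keeping the same syringe and settings. Immediate recovery identifies the bath. Adding the estimated amount of accumulated solvent to a fresh bath should also reproduce the fault.

Prevent it with a larger bath, regular changes or continuous overflow. As a starting point, keep solvent below about 1% by volume, which means at least 50 mL of bath per mL of precursor containing 50% solvent. Move the collection point or circulate gently to avoid local buildup, and transfer finished fibres to clean bath liquid. Prepare all replacement liquid together so that its temperature, additives and any presaturation match.

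If a fresh bath does not help, clean or replace the nozzle, since deposits can disturb the flow. Next, check whether the syringe has warmed or its contents have settled, and shield it or load smaller portions accordingly. If you cure with UV, also check for fouling of the window, which would leave later fibres undercured.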